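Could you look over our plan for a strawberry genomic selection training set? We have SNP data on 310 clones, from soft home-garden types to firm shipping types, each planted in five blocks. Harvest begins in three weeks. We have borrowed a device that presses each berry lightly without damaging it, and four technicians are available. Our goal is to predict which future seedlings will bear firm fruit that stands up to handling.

A model trained only on that device could predict much less well than one trained on human judgments of skin and flesh. Its single reading may blur tissues whose genetic control partly differs. I would organize the season this way.

**Before harvest,** train all four technicians together on two scales of 1 to 9. They should rub with a thumb to grade skin from very fragile to very strong, and squeeze gently to grade flesh from very soft to very firm.

**On picking days,** sample ripe primary or secondary fruit, three per plot in total. Use the device first, because handling softens berries. Then log both grades, the technician and the date.

**After harvest,** obtain genotype means for each trait, adjusting for random date and technician effects. Calculate H² = Vg/(Vg + Ve/r) from genotypic variance, residual variance and replicate number. Train on a random 80% of clones, correlate predictions with the remaining means, and repeat about 100 times.

Keep both grades primary unless the device equals them on heritability and prediction. Run that check, since support across sites and instruments is lacking.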